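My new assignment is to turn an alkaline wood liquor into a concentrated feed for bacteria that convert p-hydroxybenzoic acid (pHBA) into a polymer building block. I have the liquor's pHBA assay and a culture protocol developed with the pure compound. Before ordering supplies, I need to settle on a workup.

Ordinarily I would extract at pH 2 and neutralize the evaporated oil, but accompanying acids can raise the demand to about four ammonium ions per pHBA. The resulting inhibition outweighs any bonus aromatics.

Instead I'll extract with ethyl acetate near pH 5.5, back-extract into plain water, concentrate, and then add ammonium hydroxide. My deciding number will be moles of ammonium divided by moles of pHBA. If it is well above one, I'll repurify or dilute. Because the evidence is sparse, I'll check recovery and my organism's cation tolerance myself.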